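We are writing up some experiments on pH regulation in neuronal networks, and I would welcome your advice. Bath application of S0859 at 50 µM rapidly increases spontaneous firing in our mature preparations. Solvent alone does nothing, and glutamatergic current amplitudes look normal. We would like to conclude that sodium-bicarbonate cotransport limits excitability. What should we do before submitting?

S0859 can abolish GABA-A responses at your dose while sparing glutamatergic ones, so your extra firing may be plain disinhibition. Support for this comes only from limited culture work, so check your preparation. Evoke isoguvacine currents in tetrodotoxin, controlling chloride and pH, and compare current-voltage slopes before and during treatment against vehicle. If the slope falls, see whether an equivalent gabazine block raises firing similarly. Draw your conclusion only if transporter deletion or knockdown reproduces the increase with GABA-A conductance maintained. Otherwise, state that either action could be responsible.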